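About eighteen hours after Anaplasma bacteria enter cultured cells, the compartments that house them begin to empty. Anyone counting compartments the next day therefore underestimates the infection, unless a drug has been added to hold them intact. Any tally runs low when the things being counted can disappear before counting day.

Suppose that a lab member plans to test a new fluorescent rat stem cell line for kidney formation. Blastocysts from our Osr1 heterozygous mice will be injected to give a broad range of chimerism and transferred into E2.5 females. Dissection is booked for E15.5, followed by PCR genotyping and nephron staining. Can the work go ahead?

This tally also comes after losses begin, with rescued embryos in place of compartments. Nulls form kidneys only when rat cells make up roughly 30–40% of the tail or more, and such embryos reportedly do not outlive E14.5. The survivors would make the line seem ineffective. We have no drug to hold the embryos, so the schedule must change.

1. Dissect at E13.5, eleven days after transfer, and record viability, genotype and kidney number.
2. Dissociate each tail and measure its labelled fraction by flow cytometry.
3. Plot kidney number against that fraction. Treat a negative result as inconclusive if no null reaches about 30–40%.
4. Grow some kidneys on filters in DMEM with 10% serum for five to seven days, then stain for WT1, PAX2 and LTL.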